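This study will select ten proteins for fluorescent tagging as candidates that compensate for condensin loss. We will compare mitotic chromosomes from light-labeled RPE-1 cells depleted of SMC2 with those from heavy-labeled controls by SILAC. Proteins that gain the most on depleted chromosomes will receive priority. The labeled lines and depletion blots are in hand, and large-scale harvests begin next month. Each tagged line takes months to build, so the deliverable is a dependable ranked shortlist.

The ranking will use only samples matched by chromosomal DNA after purification. Pooling cells beforehand could underrepresent the apparently fragile mutant chromosomes about twofold. Doubling all ratios to restore the histones might then lift unchanged contaminants to the top of our shortlist.

Each condition will be harvested at about 80% mitotic index and purified independently, with extra mutant culture and about three preparations per pool. Linear-range PicoGreen readings, taken before SDS addition, will give concentration c. Each pool will contribute volume m/c, with the common DNA mass m limited by the scarcer pool.

A mixture qualifies for analysis when its raw core histone ratios are near one. Otherwise, we will repeat the DNA assay and investigate real histone change. Qualifying data will be ranked by log2(R_protein/R_H4), with R defined as light/heavy. Gains must reproduce across independent pools.

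Support for this design comes from one cell line, so we will record our own DNA yields per mitotic cell. Because surviving chromosomes may be unrepresentative, candidates will be immunostained in intact cells before tagging.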